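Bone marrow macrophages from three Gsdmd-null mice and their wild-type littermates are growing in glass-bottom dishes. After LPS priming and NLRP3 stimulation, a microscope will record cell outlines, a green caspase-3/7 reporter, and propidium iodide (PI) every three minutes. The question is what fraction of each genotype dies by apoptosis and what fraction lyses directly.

Stimulate with 5 mM ATP, and score shape together with signal order. Outlines reflect both death and water movement. Nigericin can swell null cells despite active apoptotic caspases, probably osmotically, so it can hide apoptosis.

Green fluorescence arises in pyroptosis too, so positivity cannot separate the fates. PI marks permeabilization, which in apoptosis follows caspase activation. Hence, calculate lag = PI onset − green onset. Shrinkage and fragmentation with lags exceeding the wild-type spread indicate apoptosis, while swelling with simultaneous signals indicates lysis.

Laboratories disagree, so verify the trigger difference in your cultures.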